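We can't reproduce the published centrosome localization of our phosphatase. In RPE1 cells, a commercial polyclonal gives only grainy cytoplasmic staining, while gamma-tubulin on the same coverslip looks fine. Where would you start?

I'd start with fixation. Many centrosomal epitopes are masked by formaldehyde, and gamma-tubulin can look fine under conditions that fail for another antibody. Compare your current method with methanol at −20 °C for 5 to 10 minutes, and with the paper's exact protocol if it differs.

These are the causes I'd consider, likeliest first.

1. The epitope is masked, or a soluble pool hides the centrosome. Alongside plain methanol, try extracting for 30 to 60 seconds with 0.1% Triton X-100 in PHEM buffer before fixing. Handle the coverslips gently, as extracted cells lift easily.

2. The antibody doesn't detect your protein in immunofluorescence. Check whether it's the product and lot the authors used, since polyclonal lots vary. Try 1:100, 1:300 and 1:1000, and compare control cells with cells given siRNA for 48 to 72 hours, confirming depletion by blot or qPCR. If the graininess is unchanged, it's background, and I'd ask the authors for an aliquot of theirs.

3. The localization depends on cell state. Check whether they showed mitotic, cycling or serum-starved cells, and in which line. Look at mitotic cells separately, and starve for 24 to 48 hours if they studied ciliated cells.

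4. The published signal was an artifact. Some rabbit sera stain centrosomes nonspecifically, so look for a knockdown or knockout control in the paper.

You can test the first two together by putting control and knockdown cells through all three fixations. Take z-stacks at about 0.3 µm spacing with a high-NA objective, using gamma-tubulin to find the centrosomes. Include a coverslip without the phosphatase antibody, because gamma-tubulin bleed-through makes a very convincing false positive.

If staining still fails, express the phosphatase at low levels with GFP at either end and image it live with a centrosome marker, or tag the endogenous gene. If that is also negative under the authors' conditions, I'd doubt the published localization and contact them before building on it.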